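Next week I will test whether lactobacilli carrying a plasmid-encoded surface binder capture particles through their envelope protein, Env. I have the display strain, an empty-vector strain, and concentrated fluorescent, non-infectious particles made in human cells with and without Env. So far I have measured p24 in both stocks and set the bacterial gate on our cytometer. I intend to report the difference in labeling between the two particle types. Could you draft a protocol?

Your plan needs a competing sugar in the buffer and a different subtraction. Removing Env leaves the producer cells' own glycoproteins on the particles, and these probably bind lectins on lactobacilli even when albumin is present. Env-deleted particles can consequently give more background than your test particles really have, so your proposed difference could hide real capture.

First, make the binding buffer from PBS, 2% BSA, and 50 mM methyl-α-D-mannopyranoside (9.7 mg/mL). This matters most, because it can remove roughly four-fifths of Env-deleted binding while preserving capture. Samples and controls both get it. Do without the sugar if your binder recognizes mannose or you want to count natural adhesion too.

Next, use your p24 values to match the stocks. Give each strain each particle type, with 3 × 10⁷ washed bacteria in every tube. Duplicate the first experiment without sugar, since the mechanism is unproven and the benefit may depend on the strain.

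Test particle volumes from 2.5 to 20 µL, holding the total volume steady, and select the dose that best distinguishes capture from both the Env-deleted and empty-vector controls. Leave the tubes at 4°C for 4–5 hours, treating this as a starting condition. Wash the cells, for example twice in 1 mL of cold binding buffer, although that schedule has not been validated. Fix with 4% formaldehyde and record the fluorescent percentage.

Success means that Env-deleted labeling becomes similarly low on both strains, while Env-bearing labeling of the display strain hardly moves. Otherwise, titrate the sugar and consider other competitors.

Present all four values, and calculate binder-dependent capture from the Env-bearing tubes as the display percentage minus the empty-vector percentage. Sugar does not abolish that empty-vector signal and may raise it slightly.

Finally, stain a separate aliquot for the display tag. Even under selection, well under half the cells may display the binder, which limits the positive fraction you can expect.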